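A control that shifts the readout in the same direction as the treatment makes the treatment look smaller. In flies, an inactivated blocker of synaptic release can slightly change neuronal branching, perhaps through leftover activity. Used as the sole baseline, it can obscure a modest effect of the working blocker. Small effects are the most easily lost.

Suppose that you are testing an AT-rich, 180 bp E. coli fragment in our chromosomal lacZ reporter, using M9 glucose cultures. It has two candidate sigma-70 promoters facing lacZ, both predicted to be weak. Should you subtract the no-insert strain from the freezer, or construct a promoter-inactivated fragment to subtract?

The freezer strain is your imperfect control. It can read around 5 Miller units when a fragment's real background is around 2, for reasons not established, so a working promoter may net zero at any sample size. The fly experiment is repaired by adding a reporter-only group. Here the reporter-only strain is itself the problem, so construct the closer match.

1. Change the −7 thymine to adenine in each −10 element, separately and together, keeping the junctions unchanged.
2. Assay mutants, intact fusion and no-insert strain in one session.
3. Subtract the double mutant from the intact fusion, and accept a reproducible positive difference as activity.
4. Until then, log readings near the no-insert value as unresolved.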